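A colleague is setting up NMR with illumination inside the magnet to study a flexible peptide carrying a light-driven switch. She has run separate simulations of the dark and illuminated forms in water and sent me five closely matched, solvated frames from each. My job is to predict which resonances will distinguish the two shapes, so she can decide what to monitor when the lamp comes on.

Using light and separate trajectories still leaves me with five frames per state. If I carry their waters into DFT, each shift will reflect where those molecules happened to be. Her instrument averages that out, but my small sample cannot, and most of the contrast could drown. I would rather accept a continuum's low amide proton shifts, since a common bias cancels.

So I will relax the peptides semiempirically in frozen shells, strip the water, and run GIAO calculations in COSMO at ε = 78.4. Empirical predictors deserve a first pass for ordinary residues, though they cannot describe the switch.

For all nuclei, regardless of element, I need S = |mean_dark − mean_lit| / √[(s_dark² + s_lit²)/2], using each state's standard deviation. She gets those exceeding 3.29, with a warning beside any amide that exchanges water for an internal partner, where the bias could change.

This advice rests on little evidence and has not held in every lab. I will test it by restoring the waters around two residues and seeing whether the denominators swell.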